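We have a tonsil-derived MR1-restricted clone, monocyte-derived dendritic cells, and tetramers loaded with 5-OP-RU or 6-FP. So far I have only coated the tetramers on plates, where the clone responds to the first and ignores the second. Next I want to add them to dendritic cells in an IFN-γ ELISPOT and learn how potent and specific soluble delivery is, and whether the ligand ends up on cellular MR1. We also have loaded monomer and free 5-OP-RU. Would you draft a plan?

Spots in your new assay will arise after dendritic cells take up the reagent and can pass its cargo to their own MR1. Your coated plates tested only direct recognition. With dendritic cells, high doses of MR1/6-FP can stimulate, so presuming a flat control would inflate specificity. The first three steps matter most.

1. Dilute both tetramers identically from 0.01 pM to your maximum, with dendritic cells and T cells throughout. Expect an agonist EC50 near 0.2–1 pM. Cell line protocols may use several hundred times too much.

2. Take background from both cell types without reagent, and give 6-FP its own curve. Watch for a rise at the top. Evidence for this is limited to one clone, so measure where it starts and how large it gets.

3. Work where 5-OP-RU responds clearly without saturating and 6-FP is indistinguishable from background.

4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope. Compare EC50 values by an extra sum-of-squares F-test. For a control that rises without a plateau, report where it departs from background.

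5. Follow up any rise using coated reagent, wells without dendritic cells, and anti-MR1 versus isotype antibody. Block across the dose range, since the roughly thirtyfold shift in the agonist curve can be invisible at saturation. Trace agonists, increased surface MR1 and innate activation by contaminants are all untested explanations.

6. Compare formats per ligand, multiplying tetramer concentration by four, which assumes full occupancy. Expect monomer to be roughly four times as potent as tetramer and twenty times as potent as free ligand.

7. Verify transfer with MR1-knockout presenting cells. The 5-OP-RU response should vanish, return with wild-type MR1, and stay absent with a mutant that cannot present it. This will not explain a 6-FP response, which needs separate controls before you describe 6-FP as an agonist.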